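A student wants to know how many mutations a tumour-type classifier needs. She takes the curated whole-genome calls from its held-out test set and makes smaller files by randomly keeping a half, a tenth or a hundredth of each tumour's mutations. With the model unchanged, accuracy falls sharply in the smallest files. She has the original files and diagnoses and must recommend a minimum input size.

She should plot accuracy against the number of mutations retained and choose the minimum from that curve.

**1. When would a sharp fall justify searching for one faulty substitution class?**

It would when a model trained on curated mutations receives unfiltered calls. A false call recurring in one context can then cause most of the damage, and removing it alone reveals its share.

**2. Why is that search unnecessary here?**

Every smaller file is a random subset of calls that were already curated. No false calls were added, and thinning preserves the expected proportion of each class. Fewer mutations simply give less precise spectra and sparser regional counts, so the ordinary reading, loss of information, is right.

**3. How should she set the minimum?**

She should state the required accuracy first, repeat the random draws at several fixed mutation counts, and average the scores. Resampling tumours provides confidence intervals. She can then select the smallest count whose lower bound meets the requirement, checking tumour types separately because some need more mutations than others.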